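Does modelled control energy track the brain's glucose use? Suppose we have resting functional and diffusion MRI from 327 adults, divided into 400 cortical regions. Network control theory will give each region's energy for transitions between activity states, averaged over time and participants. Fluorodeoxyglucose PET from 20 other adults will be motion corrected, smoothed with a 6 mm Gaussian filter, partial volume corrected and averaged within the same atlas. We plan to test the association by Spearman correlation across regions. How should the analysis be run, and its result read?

I start by following a fluorodeoxyglucose molecule. It leaves the blood, enters a cell, is phosphorylated and stays largely trapped through the wait and scan. It therefore records uptake over tens of minutes, including synaptic upkeep unrelated to switching states. That reasonably matches a time average, and resting patterns are stable enough that separate cohorts worry me little.

Its decay, though, is located only to within several millimetres, then blurred further, and neighbouring cortex already has similar metabolism. Partial volume correction won't remove that biological similarity. Control energy is also spatially structured, so my 400 regions might behave like a few dozen independent observations. Roughly, a correlation of 0.1 passes significance with 400 independent points, whereas 30 require 0.36. That gap could easily reverse my conclusion.

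I would keep Spearman's coefficient but replace its ordinary p-value. I'd rotate one map on the cortical sphere about 10,000 times, preserving hemispheric symmetry and handling the medial wall, and compare the observed coefficient with those null correlations, checking with variogram-matched surrogates. Exceeding that null would support a shared regional pattern at group level, without showing that transitions consume the glucose. Passing only the ordinary test would not establish an association.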